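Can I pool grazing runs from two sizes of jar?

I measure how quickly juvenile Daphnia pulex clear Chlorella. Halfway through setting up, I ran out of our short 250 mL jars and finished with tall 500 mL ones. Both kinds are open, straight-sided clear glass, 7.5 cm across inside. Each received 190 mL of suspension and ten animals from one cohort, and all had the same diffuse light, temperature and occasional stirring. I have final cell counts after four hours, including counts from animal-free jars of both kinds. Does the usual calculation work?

Best answer: Yes, calculate clearance as usual and pool the jars.

A change of container matters when it changes the shape of the water in which the animals swim. Where the water is deeper relative to its diameter, Daphnia tend to rest more, swim more slowly and clear less, even at equal volume. Animal-free controls cannot correct for that, so narrower replacement jars would have been a concern.

Yours, however, are all 7.5 cm across and all hold 190 mL. The water is therefore about 4.3 cm deep in every jar, and depth divided by diameter is about 0.57 throughout. The tall jars simply have more glass above the waterline.

For each grazed jar, use clearance = V × ln(Cc/Cg)/(Nt). Here V is 190 mL, Cc is the mean final cell density in the controls, Cg is that jar's final density, N is ten animals and t is four hours. The answer is in millilitres per animal per hour. Treat each jar as one replicate and report the mean with its confidence interval.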